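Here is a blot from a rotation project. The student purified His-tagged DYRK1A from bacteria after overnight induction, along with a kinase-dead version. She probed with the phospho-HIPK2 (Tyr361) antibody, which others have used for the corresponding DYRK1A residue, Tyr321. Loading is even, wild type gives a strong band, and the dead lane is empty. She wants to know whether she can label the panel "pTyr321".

Notice that there is no Y321F lane. This antibody also recognizes bacterially expressed DYRK1A-Y321F, probably through other autophosphorylated tyrosines, so homology and precedent are misleading here. Killing the kinase removes all those phosphates together. Tyr321 autophosphorylation is independently established, but how much of her band comes from it is unknown.

She should label the panel "tyrosine autophosphorylation" and name the antibody. To claim Tyr321 in her preparation, she needs tandem mass spectrometry, or another antibody that detects wild type but misses equally loaded Y321F that demonstrably still autophosphorylates elsewhere.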